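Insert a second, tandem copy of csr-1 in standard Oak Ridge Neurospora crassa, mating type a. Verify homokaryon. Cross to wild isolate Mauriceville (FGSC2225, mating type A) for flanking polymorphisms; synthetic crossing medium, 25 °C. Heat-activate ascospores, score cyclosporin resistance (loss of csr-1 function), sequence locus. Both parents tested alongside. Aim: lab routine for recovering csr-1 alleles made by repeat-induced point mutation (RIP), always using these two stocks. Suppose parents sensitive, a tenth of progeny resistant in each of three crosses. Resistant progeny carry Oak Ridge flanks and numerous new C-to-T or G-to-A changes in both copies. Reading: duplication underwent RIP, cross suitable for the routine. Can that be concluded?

I have two claims to check: that RIP caused the resistance, and that this cross will serve as a routine source of alleles.

The progeny differ from the tested parents in having gone through meiosis, heat activation and germination, so I wonder whether germinating spores could simply escape the drug. That might distort a count, but it wouldn't put new mutations in csr-1. Both parents are sensitive, so neither stock was already resistant, and the insertion didn't itself abolish csr-1 function.

The progeny also carry mixed backgrounds. Could Mauriceville alleles combine with Oak Ridge ones to give resistance, or could natural polymorphisms look like mutations? The resistant progeny have Oak Ridge flanks and two copies, which traces the locus to the engineered parent. The changes are new and occur in both copies, so inheriting the Mauriceville allele doesn't explain them. Nor would resistance arising elsewhere explain why the resistant progeny consistently have a heavily mutated csr-1.

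A tandem repeat can also recombine out or trigger silencing. However, both copies are still present, and silencing doesn't change bases. Spontaneous mutation or sequencing error wouldn't give numerous changes specifically of the C-to-T and G-to-A kind. That spectrum, appearing in a duplication after a cross, is the signature of RIP.

That leaves suitability. A wild partner might raise or lower RIP frequency, which would matter if I wanted a rate that applied to other strains. But the routine will always use these two stocks, so any Mauriceville effect is already included in the result. Selection will miss lightly mutated alleles that still function, which makes a tenth the yield of resistant progeny rather than the total RIP frequency. For recovering loss-of-function alleles, that yield is the number I need, and about ten per hundred progeny in each of three crosses is ample.

On these results, I would conclude that the duplication underwent RIP and adopt the cross as planned.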